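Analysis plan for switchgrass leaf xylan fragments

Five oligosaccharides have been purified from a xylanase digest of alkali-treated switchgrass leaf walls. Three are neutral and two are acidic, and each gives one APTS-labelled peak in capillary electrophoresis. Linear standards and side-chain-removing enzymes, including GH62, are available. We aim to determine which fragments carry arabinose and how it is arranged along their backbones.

Each fragment will be digested separately with GH62 and GH51 and compared with untreated material. GH62 alone could miss arabinose, even in exhaustive digests, where the adjacent xylose bears arabinose or glucuronic acid.

We will provisionally score arabinose as isolated when both enzymes shift the peak, crowded when only GH51 does, and absent or capped when neither does. Tandem mass spectrometry or NMR will establish positions.

Since evidence is limited and inconsistent across laboratories, the analyst must first verify activity and selectivity on standards with isolated and adjacent substitutions.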